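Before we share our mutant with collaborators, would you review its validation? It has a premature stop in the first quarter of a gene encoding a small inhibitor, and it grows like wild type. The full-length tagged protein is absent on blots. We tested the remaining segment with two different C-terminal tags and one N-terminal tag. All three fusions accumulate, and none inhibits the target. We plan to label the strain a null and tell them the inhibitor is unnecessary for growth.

Your validation is missing the segment with nothing attached, which is what the strain actually makes. A very short peptide may tolerate additions at neither end, so three tags can fail for the same reason. Their bands establish only that the fusions accumulate. Tags can apparently silence an otherwise active fragment, although there is too little evidence to say how commonly.

First, construct a reference allele that yields neither the upstream segment nor any internally initiated product. Removing every in-frame start will do this, whereas removing just the first may leave a shorter protein. Change as little of the transcript as possible.

Next, measure inhibition in parallel for the reference null, the unfused nonsense allele, wild type and an empty control. With normalized readings, retained activity equals (null − mutant)/(null − wild type). A result close to zero supports your label for this function. A result close to one contradicts it.

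Finally, examine growth of the reference null, and try rescuing any defect with the unfused segment. Meanwhile, tell your collaborators that truncation caused no detectable defect but may leave an active peptide.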